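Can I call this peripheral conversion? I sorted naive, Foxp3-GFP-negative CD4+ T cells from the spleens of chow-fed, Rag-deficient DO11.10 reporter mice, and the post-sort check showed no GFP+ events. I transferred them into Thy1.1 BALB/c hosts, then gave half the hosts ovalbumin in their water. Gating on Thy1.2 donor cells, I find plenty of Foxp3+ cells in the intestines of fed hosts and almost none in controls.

Yes, report it as conversion, comparing donor Treg counts and percentages between groups as usual.

Pre-existing Tregs matter when you examine the transgenic animal's own gut. There, without ovalbumin, Foxp3+ percentages can exceed wild type despite essentially no thymic and few splenic Tregs. That background is partly dietary and looks thymic by Helios, Neuropilin-1 and demethylation. Reports are mixed, so anyone studying intact mice should measure it for each tissue and diet.

You followed marked cells that were Foxp3-negative at transfer, so they acquired Foxp3 in the hosts. Your existing controls are sufficient.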